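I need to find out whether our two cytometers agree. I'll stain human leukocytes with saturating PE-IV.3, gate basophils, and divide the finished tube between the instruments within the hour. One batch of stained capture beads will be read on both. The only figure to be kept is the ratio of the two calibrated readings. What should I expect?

Different detector gains would worry most people, but each machine gets its own bead curve.

This does resemble a count in which excess antibody labels a relative of its target, inflating the total. That matters when the total is credited to one protein. IV.3 can bind basophil FcγRIIb, so a true IIa count needs unlabeled aglycosylated 2B6 in each tube, with a blocked versus unblocked check because labs' results vary.

Here, though, both instruments see cells from one staining. Whatever IV.3 sits on IIb is present in both halves, and PE looks the same on either receptor. I expect a ratio near one, and cross-reactivity couldn't explain a departure.

I'll stain as usual, without 2B6, keep both halves cold and dark, and apply matching gates. Then I'll convert each reading with its own bead curve, subtract converted background, and take the ratio.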